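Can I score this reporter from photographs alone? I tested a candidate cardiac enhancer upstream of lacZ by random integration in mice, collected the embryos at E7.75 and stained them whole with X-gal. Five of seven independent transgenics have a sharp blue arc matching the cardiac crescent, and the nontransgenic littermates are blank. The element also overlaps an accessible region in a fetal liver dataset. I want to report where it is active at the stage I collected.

Yes, ordinary whole-mount scoring is suitable for reporting that pattern.

A cardiac enhancer with liver accessibility would deserve more work at around E11.5. By then the liver is a blood-rich, coloured organ directly under the heart, which is the likely reason its staining can go unnoticed even in apparently clear specimens. At that age you would embed without xylene, to preserve the blue product, and cut sections before declaring the liver inactive.

Your embryos are E7.75, however. The liver bud has not formed, and it will not fill with blood cells until later still. There is no liver in which to miss a signal, so proceed in the normal way.

1. Confirm each embryo's stage from its morphology, since littermates vary. Set aside any that are too damaged or too young to score, and record why.

2. Photograph each from the front and side under consistent lighting, with nontransgenic littermates from the same staining run.

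3. Score the crescent against landmarks such as the headfolds, and note every other blue region as well.

4. Count agreement between independent transgenics. The convention for random integration is at least three embryos with the same domain, which your five satisfy. A patch found in just one embryo may reflect its insertion site and should not be assigned to the enhancer.

5. Give the stage, count and examination method together. Assuming all seven were scorable, you can write "cardiac crescent staining in 5/7 independent transgenic embryos at E7.75, scored in whole mount".

The accessibility peak leaves that conclusion unchanged. It comes from older tissue, and open chromatin does not by itself demonstrate enhancer activity. Keep your claim to the age you examined, and if your reporting form has a liver column, enter "not yet formed".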